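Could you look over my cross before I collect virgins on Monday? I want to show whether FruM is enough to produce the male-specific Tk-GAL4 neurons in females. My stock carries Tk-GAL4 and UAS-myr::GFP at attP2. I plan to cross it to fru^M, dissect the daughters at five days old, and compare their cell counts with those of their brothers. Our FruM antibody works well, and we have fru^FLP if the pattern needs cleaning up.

Change the cross so that your test females are fru^M/fru^4-40. Your planned fru^M/+ daughters specify these neurons incompletely and would understate what FruM can do. Over the deficiency, expect the male number of about five to six per hemibrain. Both genotypes have one FruM-producing copy, and why they differ is unresolved.

1. Recombine your attP2 reporter with fru^4-40, since both are on the third chromosome, and then cross to fru^M.
2. Include +/+, +/fru^4-40 and fru^M/fru^4-40 males, females lacking fru^M, and fru^F/fru^4-40 males for necessity. Pilot fru^M/+ females separately to measure their shortfall.
3. Skip fru^FLP, because this hypomorph introduces yet another fru genotype. Clean up the pattern with Otd-nls:FLPo and a FLP-dependent reporter, and identify cells by projections and antibody staining.
4. Count per hemibrain, noting dim cells, and compare full genotypes by ANOVA with Tukey's test. Back this up with projection volumes from traced neurons registered to a standard brain.
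5. Consider doublesex only if females still fall short over the deficiency.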